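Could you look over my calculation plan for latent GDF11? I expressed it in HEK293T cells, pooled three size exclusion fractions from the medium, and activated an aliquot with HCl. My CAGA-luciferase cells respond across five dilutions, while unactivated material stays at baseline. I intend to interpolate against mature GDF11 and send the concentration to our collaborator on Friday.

Before sending it, establish how much of that response GASP1 can block. Your cells also detect TGFβ and activins, and size exclusion leaves host proteins behind in the pool. A latent contaminant could pass both your baseline check and your dilution series, then be counted as GDF11.

1. Process an equal volume of empty-vector medium, keeping the same three fractions and concentration factor.
2. Incubate sample, mock and buffer at pH 2.5 for one hour and neutralize, saving untreated portions.
3. Test non-saturating dilutions with and without 100 nM GASP1. Make sure it fully inhibits a similar dose of your standard.
4. Turn each response into a concentration first, since the curve is nonlinear. Subtract the GASP1 value from its uninhibited partner and correct for dilution.
5. Check agreement across dilutions and recovery of standard added to activated mock. The GASP1-resistant activity should be close to the mock's. If it dominates, clean up the pool further.
6. Confirm by giving unacidified complex to reporter cells transfected with TLL2 protease the previous day, including mock, GASP1 and no-TLL2 wells.

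Send your collaborator the GASP1-sensitive activity, expressed as mature GDF11 equivalents.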